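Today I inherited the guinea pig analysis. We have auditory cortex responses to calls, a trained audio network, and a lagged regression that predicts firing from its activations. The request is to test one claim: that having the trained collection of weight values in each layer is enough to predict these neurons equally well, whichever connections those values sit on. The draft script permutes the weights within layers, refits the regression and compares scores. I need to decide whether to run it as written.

Permutation causes trouble when it stands in for a network that was never trained. It can lose stimulus information that default initialization preserves, making learning look more valuable than it is. If I were estimating that value, I would need a freshly initialized network, checked against a regression on its input.

But this claim concerns whether the weight values suffice regardless of position. Permutation holds those values fixed and changes only their positions, which is exactly the test required. Any information lost along the way is part of the answer.

I will run the script with several permutation seeds, keeping preprocessing, lags and data splits the same and refitting the regression each time. For each layer, I will report the trained held-out score minus the mean permuted score, with its uncertainty. A clear drop will mean that the distribution alone is insufficient. Closely matching scores will support its sufficiency for these calls and neurons. I will label the difference as the effect of rearranging trained weights, and the script can stay as it is.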